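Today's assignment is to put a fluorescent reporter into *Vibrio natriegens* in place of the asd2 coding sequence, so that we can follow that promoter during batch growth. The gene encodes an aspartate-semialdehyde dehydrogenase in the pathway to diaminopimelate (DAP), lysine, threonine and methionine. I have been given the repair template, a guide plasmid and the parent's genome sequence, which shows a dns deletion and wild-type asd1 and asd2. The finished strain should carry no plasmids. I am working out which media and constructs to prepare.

The question that decides the plan is whether this edit removes the cell's last Asd activity. If it did, I would not trust DAP plates, because added DAP does not seem to rescue this species once synthesis is lost. Poor import is the suspected reason, although that is unmeasured. I would then have to install a complementing gene before touching the chromosome.

Here the parent has wild-type asd1, and asd1 supports growth by itself. The dns deletion concerns a nuclease and has no bearing on the pathway. My cells will make DAP before, during and after the edit, so their ability to import it never comes into play. This is an ordinary gene replacement.

1. I will check that the guide and homology arms are specific to the asd2 locus, and that the finished reporter allele lacks the guide target.
2. I will prepare our normal salt-supplemented medium with the antibiotic for the editing plasmid. There is no need to add DAP or build a helper.
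3. I will run the usual editing protocol, including our routine control without repair template to see how many unedited cells escape counterselection.
4. I will restreak candidates and screen them by PCR with primers outside the arms. Because the reporter and the original gene may give similar band sizes, I will add a reporter-specific junction reaction and sequence the locus.
5. I will cure the editing plasmid, confirm antibiotic sensitivity and freeze verified clones.
6. I will compare growth and fluorescence with the parent in the assay medium before starting the time courses.

If no correct clones turn up, I will look at the guide, the template and transformation efficiency, as I would for any dispensable gene. I can pour the standard plates this afternoon.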